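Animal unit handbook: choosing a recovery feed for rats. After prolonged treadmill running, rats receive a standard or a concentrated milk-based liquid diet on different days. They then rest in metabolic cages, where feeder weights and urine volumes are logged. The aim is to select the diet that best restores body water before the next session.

1. Collect faeces on both diets, including smears. Concentrated milk may be malabsorbed after exercise even by healthy animals, and the extra faecal water can outweigh a urine saving.
2. Weigh samples promptly and dry them to constant mass, because the mass lost gives their water content. Keep loose faeces out of the urine.
3. Calculate retained water = feed water − urine − faecal water − evaporative losses. Subtracting only urine would count diarrhoea as hydration.
4. Compare diets within each rat and show every animal, since a few may account for most of the loss.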